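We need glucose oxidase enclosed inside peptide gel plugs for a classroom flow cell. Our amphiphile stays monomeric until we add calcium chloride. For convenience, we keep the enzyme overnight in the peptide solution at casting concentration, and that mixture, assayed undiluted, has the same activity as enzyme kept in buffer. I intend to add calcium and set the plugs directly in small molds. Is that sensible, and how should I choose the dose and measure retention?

Yes, cast the plugs with the enzyme present. That order causes trouble when free peptide inhibits an enzyme, in which case you would assemble the scaffold separately and wash out monomer before loading it. Your oxidase already spends a night in monomer at the working concentration without losing activity. You also need it enclosed, which is what forming the gel around it achieves.

1. Prepare several enzyme doses at your usual peptide concentration. Include enzyme-free blanks and soluble controls with matching calcium, buffer, and holding time. Avoid phosphate buffer, which can precipitate calcium.
2. Add calcium chloride and cast replicate plugs of equal size. Record the peptide mass in each and keep the setting time constant.
3. Rinse with running buffer containing enough calcium to maintain the gel. Save every rinse and measure its volume and activity.
4. Assay the plugs in stirred, air-saturated glucose solution at a fixed temperature. Prepare the glucose the day before so its anomers equilibrate, use initial rates, and subtract the blanks.
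5. Divide total plug activity by soluble control activity to obtain recovery. For apparent active enzyme per milligram of gel scaffold, divide plug activity by the free enzyme's specific activity and then by peptide mass.
6. Locate any missing activity. Enzyme in the rinses indicates leakage, which a denser gel may reduce. If the rinses are inactive, cast thinner plugs with the same enzyme amount. A faster rate suggests that glucose or oxygen transport was limiting.
7. Run buffer through the cell for the length of a class, test the outflow for enzyme, and assay the plugs again.
8. Choose the lowest dose that gives a clear, steady signal, and confirm it with another peptide batch.

Measure shelf life separately if you plan to cast ahead, since enclosure does not guarantee better stability.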